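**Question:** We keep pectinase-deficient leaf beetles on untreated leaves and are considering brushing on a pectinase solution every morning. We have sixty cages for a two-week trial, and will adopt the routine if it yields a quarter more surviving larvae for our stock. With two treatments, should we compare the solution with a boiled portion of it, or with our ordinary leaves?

**Best answer:** Ordinary leaves differ from treated ones in everything the brush delivers, and that sort of comparison can credit one activity with the work of the whole package. Gene editors meet this when simply directing their DNA-nicking enzyme to a gene lowers its protein output, inflating the apparent editing. In your larvae, even inactive enzyme can improve survival, probably because it is protein they can easily get at.

That misleads only when you attribute the gain to catalysis, though, and your decision rests on a head count. A larva saved by a protein snack is a survivor all the same. Subtracting the boiled group's benefit could even make you reject a worthwhile routine.

Use ordinary leaves. Assign thirty cages at random to each treatment, start them with equal numbers, and see whether the gain clears your threshold.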